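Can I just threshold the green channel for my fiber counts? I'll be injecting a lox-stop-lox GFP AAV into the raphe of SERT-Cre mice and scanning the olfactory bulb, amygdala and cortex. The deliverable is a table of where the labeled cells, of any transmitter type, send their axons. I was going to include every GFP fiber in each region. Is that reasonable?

Yes. Including everything becomes a problem when you call the fibers serotonergic. These vectors can express without Cre, so that claim requires showing SERT or serotonin in the green axons of each target.

Your table, however, covers labeled cells of any transmitter type. A green axon belongs in it whether Cre or leak turned on its GFP, and whether or not it would stain for serotonin. Set your threshold against background, count every fiber, and title the table "Projections of GFP-labeled cells."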